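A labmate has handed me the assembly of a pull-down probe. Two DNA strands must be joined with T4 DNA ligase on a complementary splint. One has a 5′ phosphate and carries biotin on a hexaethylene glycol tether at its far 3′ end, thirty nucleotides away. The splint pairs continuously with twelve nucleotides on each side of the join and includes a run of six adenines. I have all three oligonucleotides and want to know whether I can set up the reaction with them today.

An adenine run causes trouble when it sits unpaired opposite a flexible tether that must carry a nucleotide to the junction. Its stacking can then hold the junction out of reach, and two thymidines are the better spacer.

Here the tether only holds biotin at the far end, and every splint base, including those adenines, has a partner. This is an ordinary nicked duplex with no gap to bridge. I will keep the splint, anneal the strands, ligate in standard buffer and confirm the full-length probe on a denaturing gel.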